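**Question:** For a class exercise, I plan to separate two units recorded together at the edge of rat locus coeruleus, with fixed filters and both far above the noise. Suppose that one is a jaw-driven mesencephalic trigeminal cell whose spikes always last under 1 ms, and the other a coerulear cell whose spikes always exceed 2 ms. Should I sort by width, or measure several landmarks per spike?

**Best answer:** Noise is the usual objection, but your signals are well clear of it. A rigid cutoff can also shed legitimate oddities, much as gene editors miss usable guides by searching only beside Cas9's preferred DNA motif. Among unidentified A7 neurons that matters: putative noradrenergic spikes may lack notches and overlap others in width, so candidates are better picked by an onset-to-trough time above about 1.7 times the onset-to-zero-crossing time.

But width fails only when some true cases fall across the line. Yours is the textbook contrast between a brief sensory spike and a broad coerulear one, and even their extremes don't meet. Sort by width, at about 1.5 ms.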